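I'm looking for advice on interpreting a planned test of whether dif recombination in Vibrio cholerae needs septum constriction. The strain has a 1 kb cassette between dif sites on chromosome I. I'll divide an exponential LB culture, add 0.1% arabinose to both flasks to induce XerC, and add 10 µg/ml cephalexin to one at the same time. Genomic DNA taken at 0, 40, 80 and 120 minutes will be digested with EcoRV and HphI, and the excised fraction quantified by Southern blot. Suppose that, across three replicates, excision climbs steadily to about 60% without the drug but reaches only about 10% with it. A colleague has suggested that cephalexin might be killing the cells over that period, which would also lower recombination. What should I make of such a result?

Your colleague's suggestion deserves sizing up, because dead cells could contribute unrecombined DNA to the blot. If the control climbs steadily to 60%, it passes 10% within roughly the first 20 to 40 minutes. For death alone to explain your result, most treated cells would have to stop working about that early, or around five sixths of the recovered DNA would have to come from inactive cells. Modest killing late in the experiment would not do it.

Cephalexin at this dose is expected mainly to inhibit FtsI, the septal transpeptidase, leaving cells elongating, replicating DNA and making protein as filaments. Some lysis may occur by two hours, but rapid, wholesale death is unlikely. Your readout is also a fraction of recovered DNA and does not require cells to form colonies, while fully lysed cells largely drop out of the pellet. A gap already present at 40 and 80 minutes would argue strongly against late killing. Intact filaments and rising optical density would be easy confirmation, whereas flat colony counts would not demonstrate death, since each filament gives only one colony.

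I would read the roughly sixfold reduction as good evidence that efficient dif recombination on chromosome I depends on septum constriction or a closely coupled step, consistent with activation by FtsK at the closing septum. The residual 10% could come from cells already dividing when you added the drug, so it does not establish a division-independent route.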